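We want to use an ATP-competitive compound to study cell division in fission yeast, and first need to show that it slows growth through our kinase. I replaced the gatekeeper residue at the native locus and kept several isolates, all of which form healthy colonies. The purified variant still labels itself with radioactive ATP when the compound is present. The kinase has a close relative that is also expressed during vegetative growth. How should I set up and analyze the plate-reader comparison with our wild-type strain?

Your only biochemical sign of function is that the enzyme labels itself, which can continue after it has stopped phosphorylating substrates properly. Healthy colonies offer little reassurance, since the relative may be covering for it. Should your compound hit that relative, a resistant enzyme could give you a strain with unchanged or even greater sensitivity.

Start by comparing variant and wild-type protein on a separate substrate, with no inhibitor and with rates corrected for enzyme amount. Avoid an ATP depletion readout, which lumps both reactions together. Screen several replacements and use the resistant one that behaves most like wild type.

Next, assay your inhibitors against the relative, other paralogs, and coexpressed kinases in the pathway. Give priority to any with a small gatekeeper.

Then give wild type and independent isolates complete dilution series of four drugs. Alongside your compound, the two crucial ones are a selective inhibitor of the suspected backup and another inhibitor of your kinase that leaves the backup alone and that the variant resists. Cycloheximide can serve as the unrelated fourth.

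For every drug, take R = EC50(variant)/EC50(wild type). Build a confidence interval from log R across independent runs, with enough runs to distinguish a 1.5-fold change.

Clear resistance confined to the target inhibitors argues for on-target action. A ratio under one points to increased need for something else your compound blocks. Suspect the backup if its inhibitor also gives a low ratio while the sparing inhibitor and cycloheximide do not. A ratio around one from a weak allele could reflect either cancellation or another dominant target.

Follow up unclear patterns by measuring substrate phosphorylation in treated yeast and testing whether full kinase activity abolishes the hypersensitivity. The relative can compensate with no rise in its transcript.

Such compensation has only been inferred, from inhibitor responses with one kinase, and finding it would not validate your probe. A fully active variant or strong, specific resistance would make these precautions less pressing.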